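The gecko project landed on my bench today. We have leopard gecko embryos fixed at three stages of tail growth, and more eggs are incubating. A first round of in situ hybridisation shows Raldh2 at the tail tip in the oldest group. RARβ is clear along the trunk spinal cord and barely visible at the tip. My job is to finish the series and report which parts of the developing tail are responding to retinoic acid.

Before calling the tip inactive, I need a gene known to respond there. Spinal cord staining cannot establish that. In the late chick tailbud, RARβ stays faint during active signalling, while Crabp2 reveals it. Raldh2 at our tip makes me wonder about the same thing, although expressing a synthesising enzyme does not guarantee production.

I will make an antisense probe for gecko Crabp2, verify that it is not Crabp1, and run it beside RARβ. Their known response elements differ, being DR1/DR2 and DR5 respectively, but I cannot assume that either gene works in a lizard tail.

The deciding experiment is to block signalling in the tip itself. Borrowing chick conditions as a starting point, I will give matched explants 24 hours in vehicle, RAR and RXR antagonists at 5 µM, or the synthesis inhibitor disulfiram at 1-10 µM, and stain healthy pieces together. Induction by added retinoic acid would not show what drives normal expression. I will map with whichever target falls under blockade. If neither does, the tip remains unresolved.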